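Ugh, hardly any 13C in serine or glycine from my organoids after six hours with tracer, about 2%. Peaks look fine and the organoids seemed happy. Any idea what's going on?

Most likely, unlabelled serine and glycine from the medium are swamping what the cells make. Assuming you used 13C-glucose, check 3-phosphoglycerate M+3 (or lactate) in your existing data to narrow it down.

1. If it's well labelled, suspect that dilution. Use serine- and glycine-free medium during labelling, with any serum dialysed, bearing in mind that withdrawal stimulates synthesis. Alternatively, keep the medium and label for 24 hours.
2. If it's poorly labelled, suspect unlabelled glucose from Advanced DMEM/F12, conditioned medium or the gel. Use a glucose-free base and give the domes two 15-minute soaks in warm tracer medium.
3. If serine stays unlabelled after both fixes, synthesis may really be low, so check PHGDH expression.

Judge success by serine M+3, because glycine lags, and correct for natural abundance, which alone gives about 2–4% M+1.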